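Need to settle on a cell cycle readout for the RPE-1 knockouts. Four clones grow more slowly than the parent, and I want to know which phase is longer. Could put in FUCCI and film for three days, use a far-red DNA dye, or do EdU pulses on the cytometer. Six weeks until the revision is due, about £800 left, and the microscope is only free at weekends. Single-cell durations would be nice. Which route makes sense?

I'd use EdU with a DNA stain on the cytometer. Combined with doubling times, it estimates phase lengths within your budget and deadline. Making five FUCCI lines could take most of your six weeks, and far-red DNA dyes can themselves delay the cycle in long movies.

- In week one, order a kit (usually several hundred pounds) and measure doubling times over four days. Keep cultures below about 70% confluence, since contact inhibition lengthens G1 in RPE-1.
- In weeks two to four, run three independent repeats with 10 µM EdU for 30 minutes. Stain with DAPI, add phospho-histone H3 to separate mitosis from G2, and collect 20,000 singlets. Include a no-EdU control, and harvest the medium too so you keep loose mitotic cells.
- Convert fractions to hours using each line's doubling time, T. Because growing cultures contain more young cells, the time from birth to the end of a phase is −T × log2(1 − F/2), where F is the cumulative fraction through that phase. Compare hours, since a longer G1 lowers the S percentage even when S is unchanged.

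The calculation assumes that nearly all cells cycle and survive, so count dead cells and include a 48-hour label with about 1 µM EdU. A large negative population suggests that some cells have arrested, which would otherwise look like a longer G1. In that case, time the cycling cells with an EdU pulse and chase, sampling every two hours for about twelve hours.

For single-cell durations, use two weekends for phase-contrast movies, imaging all five lines every five minutes for 60 hours at 37 °C with CO2. Seed sparsely and follow about 50 cells per line to get total cycle and mitosis times, recording those that never divide as well.

FUCCI is only worth it if a reviewer explicitly requires single-cell phase lengths. If so, transduce the parent and two clones now and film them as pools.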